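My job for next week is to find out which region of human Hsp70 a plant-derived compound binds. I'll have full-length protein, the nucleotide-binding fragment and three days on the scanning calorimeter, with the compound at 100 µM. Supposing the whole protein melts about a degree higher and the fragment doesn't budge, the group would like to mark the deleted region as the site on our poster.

The size of that shift catches my eye. CHAPS, an ordinary detergent, gives Hsp70 a 1–2°C rise that likewise disappears in the fragment, so I couldn't claim a site from it. Not every lab gets the same result, so I'll scan both constructs with 100 µM CHAPS and subtract their vehicle values. If it mirrors our compound, the poster says "site unresolved," and we keep the compound. If it doesn't, the poster says "candidate region." I'll write "binding site" only with structural evidence or saturable binding that needs that region.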